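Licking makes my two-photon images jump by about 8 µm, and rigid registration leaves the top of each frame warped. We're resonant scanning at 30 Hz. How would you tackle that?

I'd switch to nonrigid registration, because licking moves the brain within a 33 ms frame and one shift can't correct every row. For 512 by 512 images, try Suite2p with 128 pixel blocks and a maximum nonrigid shift of 5 to 10 pixels, or NoRMCorre with similar patches. Build the reference from lick-free frames, and shorten the blocks to 64 rows if warping remains and the signal allows.

Since it's always the top, look at some quiet frames too. Distortion there suggests the slow galvo is still settling, so lengthen the flyback time or crop those rows.

Then compare registered averages during licking and rest. If cells appear or disappear, you have axial motion, which 2D registration can't fix. Tighten the clamp, check the headplate cement, and bring the spout closer and slightly lower so the mouse isn't straining or pushing on it. Imaging a bit of fluorescent material on the headplate helps locate the problem: if it stays still, the brain itself is moving, and future mice need a stacked coverslip plug resting gently on the dura.

For remaining bad frames, exclude them or record a small z stack continuously. Check a lick-triggered average of tdTomato or another inactive structure, since leftover motion can look convincingly like licking activity.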